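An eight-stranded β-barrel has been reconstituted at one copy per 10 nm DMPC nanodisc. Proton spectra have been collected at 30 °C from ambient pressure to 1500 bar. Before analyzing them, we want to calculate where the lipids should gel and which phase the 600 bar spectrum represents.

Acyl-chain signals fade as pressure orders the chains. Each degree above DMPC's melting point, about 25 °C, requires roughly 60 bar more, giving 300 bar without protein.

However, only about four lipid shells surround the barrel. Simulations indicate that the inner two remain disordered throughout, while the others gel late. This effectively lowers the melting point by 10 °C, adding around 600–650 bar:

P ≈ 60 × (30 − 25) + 625 = 925 bar.

At 600 bar, the sample should therefore be mostly fluid. Because the added term depends on the protein, verify it against the loaded discs' intensity inflection.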